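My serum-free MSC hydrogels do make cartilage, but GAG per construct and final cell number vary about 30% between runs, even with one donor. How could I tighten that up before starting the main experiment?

I'd start by standardising the cells going into the gel, then the casting. As GAG and cell number both vary, check GAG/DNA in your existing runs. If it is steady, concentrate on seeding and survival. If it swings too, look at cell condition and the induction medium.

1. Give every run the same cell history. Bank enough single-passage vials for the whole study, thaw afresh each time, seed at a fixed density of about 3,000 to 5,000 cells/cm², and harvest at 70 to 80% confluence. Fix the detachment time and the interval since the last feed.

2. Tighten the casting. Count twice after the final wash, aiming for agreement within 10%, and remove the supernatant thoroughly so it doesn't dilute the gel. Use one master mix, a positive-displacement pipette and fixed moulds, remixing often because cells settle. Keep gelation time and temperature constant.

3. Remove medium drift. Reserve single lots of polymer, expansion medium, ITS and TGF-β. Add ascorbate-2-phosphate and TGF-β from single-use aliquots at each feed.

4. Feed identically. About 1 mL per million cells, three times weekly, is a reasonable start, with more if it yellows. Fill outer wells with PBS to limit evaporation.

5. Check the assays. Freeze constructs and run GAG and DNA in batches, with one pooled reference digest on every plate. Reassaying your old digests together is the quickest way to see whether the spread is analytical.

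Then do three independent pilot casts, measuring wet weight, DNA and GAG in four constructs each on day 1, day 7 and your endpoint. DNA differences on day 1 implicate counting or casting. Divergence by day 7 suggests early death, so check viability and shorten the time cells spend in suspension.

A spread of 10 to 15% would be a good result. Whatever remains, put every treatment in every run and analyse run as a block, so that shifts between runs largely drop out of your comparisons.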